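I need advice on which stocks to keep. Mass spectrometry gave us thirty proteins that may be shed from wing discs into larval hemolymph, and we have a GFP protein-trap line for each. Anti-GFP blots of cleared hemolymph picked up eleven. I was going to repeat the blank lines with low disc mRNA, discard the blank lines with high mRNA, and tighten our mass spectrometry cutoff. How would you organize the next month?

Keep the stocks and the cutoff for now. Losing half or more of true circulating proteins is quite possible with these blots, and plenty of mRNA is no protection against a misfolded fusion or a severed tag.

Spend most of the month measuring that loss. Gather protein traps in at least five proteins independently known to circulate, and more if available. Match your candidates' spread of abundance, size and processing. Bleed and blot them just as before, with untagged larvae to expose background and intracellular GFP larvae to expose leakage. Require of every line a repeatable band at the fusion size that neither explains.

Next, divide the known proteins detected by all those tested, and multiply by thirty. If half appeared, an entirely correct list would give only about fifteen positives. With so small a panel, eleven would then be no reason to change your cutoff. Nearly complete detection of well-matched controls would make your blanks more worrying, while no detection calls for troubleshooting.

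Finally, run a Mann–Whitney test on mRNA levels in positive versus blank lines before assuming any connection, and pursue your favorite blanks by GFP enrichment.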